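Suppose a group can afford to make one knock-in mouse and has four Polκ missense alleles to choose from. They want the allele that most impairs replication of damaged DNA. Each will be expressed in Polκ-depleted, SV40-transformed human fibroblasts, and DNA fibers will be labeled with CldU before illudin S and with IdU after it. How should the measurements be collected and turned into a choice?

Track length is the amount of DNA a fork makes during a pulse. With equal pulses, R = median IdU length / median CldU length therefore compares synthesis during the second pulse with synthesis before damage. Dividing out drug-independent effects gives Q = R(drug) / R(vehicle).

Q can reveal only a defect that is present while IdU is. In at least one fibroblast line of this type, tolerance-deficient PCNA-K164R cells show slight shortening immediately after illudin S, but significant shortening 3 h after washout, unlike wild type. Polκ depletion also shows at that later time. An immediate pulse thus risks crowding every allele near Q = 1, leaving noise to pick the mouse.

It follows that IdU should be delayed. Use 25 µM CldU for 30 min, 50 ng/ml illudin S for 1 h, drug-free medium for 3 h, and 250 µM IdU for 30 min. Because 4 h go unlabeled, measure tracks whether or not they touch.

Once empty vector gives a clearly lower Q than wild-type Polκ, choose the comparably expressed allele with the lowest reproducible Q.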